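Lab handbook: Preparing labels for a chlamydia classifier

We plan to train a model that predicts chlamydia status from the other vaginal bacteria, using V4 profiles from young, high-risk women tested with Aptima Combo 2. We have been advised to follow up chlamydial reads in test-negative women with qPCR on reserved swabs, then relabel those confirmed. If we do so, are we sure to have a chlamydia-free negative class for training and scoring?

No. The procedure corrects the labels it confirms, but sequencing misses around two infections in five, so a woman missed by both methods stays hidden. Do it anyway, because reads in these women can uncover chlamydial DNA that Aptima missed. In a mostly infected cohort, allow for relabeling about one negative in ten, an estimate built on only a few women.

1. Classify variants with RDP trainset 18, because vSpeciateDB does not confidently assign Chlamydia trachomatis.
2. List test-negative women with chlamydial reads before filtering, since clearing those reads as cross-talk hides the candidates.
3. Extract their reserved cervical or endometrial eluates and run chlamydial 16S rDNA qPCR in triplicate. A positive establishes chlamydial DNA independently of the sequencing run, though it does not prove active infection.
4. Keep the clinical label for unconfirmed women, marking the mismatch, and for all test-positive women, because sequencing alone overturns neither result.
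5. Put confirmed women in the positive class before splitting the data, so that training and scoring both use the corrected labels.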